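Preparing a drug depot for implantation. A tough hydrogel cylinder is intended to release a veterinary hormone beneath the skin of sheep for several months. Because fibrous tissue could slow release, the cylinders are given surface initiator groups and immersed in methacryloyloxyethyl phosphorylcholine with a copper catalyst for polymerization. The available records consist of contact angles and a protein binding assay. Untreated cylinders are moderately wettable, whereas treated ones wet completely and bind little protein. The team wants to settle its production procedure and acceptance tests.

Neither wetting nor protein binding reliably predicts fibrosis. With no free initiator in the bath, a brush can grow micrometres thick, roughen the gel, and produce a much heavier capsule than no coating at all. The procedure should above all keep the chains short and the surface smooth.

1. Set chain length with sacrificial initiator. The degree of polymerization is approximately conversion × [monomer]/[free initiator], and the target is about ten.

2. Place the initiator-bearing cylinders in water containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 10 mM NaBr, and CuBr₂ with tris(2-pyridylmethyl)amine at 1:4. The nominal catalyst loading of 50 mM is unusually high, so try lower loadings and assay residual copper.

3. Bubble argon through the mixture for at least 30 minutes, illuminate at 365 nm for 20 hours, and wash thoroughly.

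4. Find conversion from the decline of the vinyl NMR signal relative to an internal standard, and calculate chain length.

5. Verify the graft by detecting surface phosphorus. A correct coating leaves the contact angle nearly unchanged and shows no distinct layer in electron microscope sections. Complete wetting suggests overgrowth.

6. Profile coated and bare cylinders optically with identical settings. This is the key acceptance test. Aim for about 1.5 µm RMS and no more than the bare value. If roughness has multiplied, make a new batch with more free initiator.

7. Implant coated and bare cylinders, and compare how often capsules form, how thick they are, and their collagen per area.

The last step is necessary because the approach rests on one mouse strain, one site, and a period of about six weeks. Roughness is the probable cause rather than a proven one, and thick coatings that remain smooth may also work. Choose the underlying gel for toughness and tissue match, since a brittle depot can fracture however well it is coated.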